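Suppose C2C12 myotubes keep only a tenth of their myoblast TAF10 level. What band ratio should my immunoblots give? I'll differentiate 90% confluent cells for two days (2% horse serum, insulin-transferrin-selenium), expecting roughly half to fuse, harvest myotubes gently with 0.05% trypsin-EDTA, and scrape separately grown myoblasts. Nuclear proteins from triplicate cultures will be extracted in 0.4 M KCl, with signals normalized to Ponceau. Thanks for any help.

Let's start with whose nuclei end up in the tube. If half the nuclei are in myotubes and the unfused cells keep their myoblast level of TAF10, harvesting the whole dish would give us 0.5 × 0.1 + 0.5 × 1, or 0.55. A tenfold drop would look like less than twofold.

But we aren't harvesting the whole dish. Brief, dilute trypsin preferentially releases myotubes and leaves most mononuclear cells attached, so what matters is the purity of the lifted fraction. If unfused cells supply a fraction f of its nuclear protein, we get a ratio of 0.1 + 0.9f. Contamination of 10% gives 0.19, and 20% gives 0.28. We would have to lose essentially all the selectivity to get back to 0.55, which is unlikely if we watch under the microscope and stop as the myotubes lift.

Could trypsinizing one sample and scraping the other create a false loss? TAF10 is inside the cell, out of trypsin's reach until lysis. Once we quench, wash and add protease inhibitors, there should be far too little activity left to rival a tenfold change.

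Then we have the normalization. Ponceau gives us TAF10 per unit of extracted protein, and 0.4 M KCl can dissolve myosin that pellets with myotube nuclei. That would dilute the TAF10, but contaminants would have to make up half the extract to halve our ratio. This is unlikely in two-day myotubes, and it would be conspicuous on the stained membrane.

So we should expect a much weaker myotube band, with a myotube-to-myoblast ratio of 0.1 for a pure harvest and roughly 0.15 to 0.3 in practice. The plan can stand. A quick count of nuclei inside and outside myotubes in the lifted material will tell us how far above 0.1 to expect.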